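Sorting immune cells by their glow is the job of a mouse strain called LysM-EGFP. Normally, its neutrophils outshine its monocytes. Once Listeria infection takes hold in the spleen, though, the two look much alike. A rule for recognising cells can fail outside the conditions that produced it.

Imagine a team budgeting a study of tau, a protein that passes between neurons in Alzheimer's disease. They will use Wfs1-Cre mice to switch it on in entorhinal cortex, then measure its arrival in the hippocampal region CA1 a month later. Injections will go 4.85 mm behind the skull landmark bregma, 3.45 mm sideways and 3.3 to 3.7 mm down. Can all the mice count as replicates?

Calling them replicates assumes that one genetic label picks the same cells throughout. But labels can gain new bearers as conditions shift, and here location could do to Wfs1 what infection does to the glow. Deeper Wfs1 cells may include a differently wired type, though nobody has proved it. Averaging over the range would dilute the CA1 signal, and uneven placement between groups could pass for a treatment effect.

The strain alone does not fix tau's destination. At 3.3 mm down, spread favours CA1, while at 3.7 it shifts toward the neighbouring dentate gyrus. The team should aim every injection at 3.3, confirm the route with a fluorescent reporter, and budget for some misses. Someone who has not seen the hippocampal results should then classify each placement, and only dorsal ones should count toward the CA1 sample size.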